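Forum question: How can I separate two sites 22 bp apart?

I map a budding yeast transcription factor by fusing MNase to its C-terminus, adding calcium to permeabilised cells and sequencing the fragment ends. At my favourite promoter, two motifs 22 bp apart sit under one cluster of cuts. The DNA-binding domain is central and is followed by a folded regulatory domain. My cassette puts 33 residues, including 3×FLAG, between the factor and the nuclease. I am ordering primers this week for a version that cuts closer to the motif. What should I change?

Best answer: Keep those 33 residues, FLAG included, and try tagging the N-terminus as well.

Trimming the linker looks like the natural fix, but MNase hangs from the end of your protein, which may be far from the motif. If the regulatory domain holds that end away from DNA, a short linker could abolish cutting. On a long floppy tail, trimming would change little. Switching ends, however, can alter which flanks get cut.

Check any new fusion for calcium-dependent smearing of genomic DNA, expected by about 2.5 minutes for an abundant factor. Healthy growth and a good western do not demonstrate reach.

Then sample at 10–60 seconds and choose the best signal over background. Multiply per-base end counts by genome size divided by mapped fragments, and subtract identically scaled free MNase counts. Average around strong, isolated, co-oriented motifs, since one site can give several peaks. Read your pair against that profile and mutate each motif separately.

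The linker evidence covers few factors and the reach explanation is unproven, so test any short version beside your current one.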